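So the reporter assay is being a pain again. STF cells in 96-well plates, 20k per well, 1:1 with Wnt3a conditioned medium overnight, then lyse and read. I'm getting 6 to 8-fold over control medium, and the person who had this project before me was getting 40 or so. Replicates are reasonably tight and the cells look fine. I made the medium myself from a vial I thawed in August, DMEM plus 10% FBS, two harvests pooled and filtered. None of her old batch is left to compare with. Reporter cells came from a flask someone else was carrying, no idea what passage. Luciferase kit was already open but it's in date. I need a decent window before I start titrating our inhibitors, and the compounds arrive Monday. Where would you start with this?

I'd start with the reporter cells, since an STF culture of unknown history can lose much of its response. Weak medium is a close second. Thaw an early STF vial today, and run one plate with your current cells, adding the fresh ones once they recover.

1. Check the raw counts first. High control wells suggest basal reporter activity, so change cells. Counts near the cell-free blank mean background is compressing the ratio, so subtract it and try fresh substrate and white plates.
2. Compare your medium at 10, 25, 50 and 75% with recombinant Wnt3a at 100 ng/mL and CHIR99021 at 3 and 10 µM, keeping matched controls. LiCl at 20 to 30 mM can replace CHIR.
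3. If recombinant Wnt3a works well, blame the medium. Remake it without G418, harvesting after four days and again three days later, and test the harvests separately. Use a low-binding filter and store at 4 °C.
4. If only CHIR works well, suspect the cells' Wnt receptors. If everything is weak with fresh substrate, replace the cells and test for mycoplasma.

The quickest boost for Monday is R-spondin 1 at 25 to 100 ng/mL, included in the controls too, though it could complicate inhibitors acting on receptor turnover. Otherwise, a tight 6 to 8-fold is enough for first titrations if Z′ exceeds 0.5. Use one batch of medium at a subsaturating dose throughout.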